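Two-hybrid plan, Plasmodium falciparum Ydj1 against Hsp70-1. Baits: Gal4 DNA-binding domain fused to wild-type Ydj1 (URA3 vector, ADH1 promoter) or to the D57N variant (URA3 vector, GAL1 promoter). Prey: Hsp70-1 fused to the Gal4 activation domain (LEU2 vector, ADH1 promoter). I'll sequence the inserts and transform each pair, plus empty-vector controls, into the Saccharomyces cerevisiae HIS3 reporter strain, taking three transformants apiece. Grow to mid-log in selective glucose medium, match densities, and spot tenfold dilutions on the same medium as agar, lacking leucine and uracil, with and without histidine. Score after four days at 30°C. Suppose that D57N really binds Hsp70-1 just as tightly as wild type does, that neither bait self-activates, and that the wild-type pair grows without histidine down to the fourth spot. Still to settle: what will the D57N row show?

Equal binding will give equal growth only if both baits are present at comparable levels. One substitution could destabilise the fusion, although a change from aspartate to asparagine is fairly conservative. The much larger problem is that the baits have different promoters. ADH1 is active in glucose, whereas GAL1 is strongly repressed, and both the liquid cultures and the plates contain glucose. The D57N bait will barely be made, however stable it is.

Without bait at the reporter promoter, the prey's activation domain is not recruited and HIS3 stays off. Any trace of leaky expression is very unlikely to match the ADH1-driven wild type. The URA3 marker has its own promoter, so the transformants will still grow normally without uracil and look healthy on the histidine plate. Insert sequencing will pass, all three transformants will agree, and the empty-vector controls will give no warning.

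Switching to galactose is not a dependable fix. Standard Gal4 two-hybrid strains lack native GAL4, which is needed to induce GAL1 and to grow well on galactose. Move D57N into the same ADH1 vector as the wild type before transforming, and blot extracts for the Gal4 DNA-binding domain to confirm similar bait levels. With matched expression, D57N should also grow to about the fourth spot without histidine.

With the current constructs, expect the D57N row to grow across the dilution series with histidine, but to show no growth without it, apart from any faint background in the densest spot. It will resemble the empty-vector controls and look like a loss of binding, although the cause is missing bait.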